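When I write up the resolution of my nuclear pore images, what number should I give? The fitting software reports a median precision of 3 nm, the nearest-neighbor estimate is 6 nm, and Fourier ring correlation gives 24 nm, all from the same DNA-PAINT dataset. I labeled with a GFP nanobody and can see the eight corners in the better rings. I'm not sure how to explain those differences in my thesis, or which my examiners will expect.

Give 24 nm as the resolution, and report the other two as localization precisions. Examiners will mainly want each number named correctly, and yours are consistent.

The 3 nm is a theoretical estimate from photon counts and background, so it is optimistic. The 6 nm measures the actual scatter between consecutive frames, making it the better precision to quote. Both are standard deviations, and 6 nm corresponds to a full width at half maximum of about 14 nm. Fourier ring correlation (FRC) also reflects sampling and residual drift, so it is usually larger. None captures the several nanometers of offset from GFP and the nanobody.

You could write: "Image resolution was 24 nm by FRC, with a localization precision of 6 nm by nearest-neighbor analysis (median fit estimate, 3 nm)." Add the FRC threshold, usually 1/7, and how you split the data. Use time blocks or merge each binding event first, since splitting one event between both halves flatters the result.

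Your eight corners support this. If the target is Nup96, they lie about 42 nm apart and should be resolved, whereas the pairs about 12 nm apart within them should not. Incomplete rings usually reflect incomplete labeling, so show a typical field alongside your best examples.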